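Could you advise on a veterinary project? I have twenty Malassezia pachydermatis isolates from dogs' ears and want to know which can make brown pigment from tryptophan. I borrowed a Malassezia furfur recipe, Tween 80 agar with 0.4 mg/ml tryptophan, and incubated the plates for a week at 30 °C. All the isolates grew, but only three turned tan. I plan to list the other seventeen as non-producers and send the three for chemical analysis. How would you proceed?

Hold off on labelling those seventeen. In M. furfur, that agar can conceal good producers at your dose, because browning varies with strain, carbon and inorganic sulfur as well as nitrogen. Replate all twenty on mDixon without peptone, using 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Give any that remain pale about ten days on a sulfate-containing glucose, salts and lipid agar, with no peptone or ammonium. This behaviour may not carry over to your species, so run your original plates alongside, include a known pigmenting M. furfur, and see whether any calls change.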